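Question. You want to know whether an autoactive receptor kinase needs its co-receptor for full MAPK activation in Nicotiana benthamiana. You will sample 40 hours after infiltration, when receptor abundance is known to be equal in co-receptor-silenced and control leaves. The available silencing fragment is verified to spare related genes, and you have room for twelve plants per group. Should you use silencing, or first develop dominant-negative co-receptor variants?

Model answer. Accidental knockdown of related genes is the usual objection, but this fragment spares them.

A subtler issue is that the experiment removes a whole protein to test just one of its jobs. Any other job disappears too, and the combined damage gets blamed on the one under study. Silencing BAK1/SERK3, for example, lowers the amount of the receptor SOBIR1, even though inactivating SOBIR1's own kinase raises it. Weaker signalling might then reflect mere shortage, which is why that pair calls for dominant-negative variants and phosphorylation measured per unit of receptor.

That ambiguity requires receptor levels to fall, and here they are equal at the time of sampling. Use silencing, and compare MAPK activation between the groups at 40 hours. A reduction would support a requirement for the co-receptor in full signalling.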